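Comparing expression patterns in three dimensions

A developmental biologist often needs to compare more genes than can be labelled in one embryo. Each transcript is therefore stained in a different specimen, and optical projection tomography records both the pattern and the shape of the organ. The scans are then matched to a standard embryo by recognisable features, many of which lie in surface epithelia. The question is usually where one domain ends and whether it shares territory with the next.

The most consequential choice is how to detect expression in those surface features. Anatomy is recorded by autofluorescence, which dark NBT/BCIP obscures. A strongly stained thin epithelium, such as the limb's apical ridge, thus disappears as a guide to alignment. Although it seems that landmarks set too deep should drive its signal outward, leaving a space, the signal in fact maps into the underlying tissue and overlaps domains there. Poor landmarks and limited resolution probably both contribute.

Begin by scanning a staining series and selecting a depth that reveals expression while preserving continuous autofluorescence. Where a thin landmark tissue expresses strongly, switch to a peroxidase-linked antibody with fluorescent tyramide amplification, and omit glutaraldehyde to keep background low. The unstained, stage-matched reference needs bright autofluorescence, so fix it in 4% paraformaldehyde with 0.2% glutaraldehyde.

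Next, place corresponding landmarks. In a limb, these lie on the ridge, at the flank junction and at proportional distances along the axes. Compute a thin-plate spline from the anatomy, verify it against the reference, and transform the signal identically. For an unfamiliar pattern, combine about four or more specimens voxel by voxel. The median resists outliers, whereas the mean shows fuller extent but is weighted towards dark specimens. Shared artefacts survive both.

Finally, map markers of adjacent, separate tissues, and regard any overlap comparable in depth to theirs as unresolved. This calibration is necessary because neither the error nor its reduction by fluorescence has been quantified. Even with tyramide, warped data cannot reliably resolve thin neighbouring layers. Some genes do occupy both, so confirm coexpression in unwarped scans, sections or a double-labelled specimen.

Broad, moderately stained domains with intact landmarks are less vulnerable. Dark archival scans can also serve for broad patterns, if overlap beside stained epithelium is marked as suspect. Because chromogenic intensity compresses high expression, reserve it for describing gradients within a specimen.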